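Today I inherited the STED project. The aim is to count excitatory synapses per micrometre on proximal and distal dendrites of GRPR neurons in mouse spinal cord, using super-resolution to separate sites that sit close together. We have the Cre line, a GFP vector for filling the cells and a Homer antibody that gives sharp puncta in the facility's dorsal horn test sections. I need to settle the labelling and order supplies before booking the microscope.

STED will separate adjacent puncta, but only if they carry enough label to be seen. On GRPR dendrites, many synapses barely stain for Homer, and finer resolution will not supply that missing signal. The test sections mostly show other neurons' synapses, so they say little about mine. Nor can I assume that proximal and distal sites would be missed equally.

My order therefore has to include a Cre-dependent PSD95-tagRFP virus to inject together with the GFP vector. After roughly 18 days I will fix the cords, find dendrites carrying both labels and divide the tagged puncta in spines and shafts by the traced length. I should test whether tagRFP performs adequately on our STED system, with Airyscan as the fallback.

I expect most spines on those dendrites to hold a punctum. A few Homer co-stained sections will show how many the antibody overlooks. Since the construct could change synapses and may leave some unmarked, I also want a glutamatergic bouton stain and fill-only mice for comparing spine density.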